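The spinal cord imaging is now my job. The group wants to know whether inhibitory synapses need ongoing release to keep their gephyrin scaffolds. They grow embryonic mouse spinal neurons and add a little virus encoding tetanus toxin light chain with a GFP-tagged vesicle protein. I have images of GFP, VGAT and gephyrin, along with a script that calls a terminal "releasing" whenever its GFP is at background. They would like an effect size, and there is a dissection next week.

The script's definition is the weak point. Because the toxin is an enzyme, a neuron can lose its VAMP2 while its GFP stays at background, and lowering the threshold won't reveal it. If a fraction f of my "releasing" terminals is fully silent, I'll measure roughly (1 − f) times the true effect. More images would just make the wrong number more precise. What I need most is a control from cultures that never received toxin.

1. I'll divide next week's preparation into sister coverslips and infect them on the same day with the toxin virus or its reporter-only counterpart, keeping labeling similarly sparse. I'll repeat this over independent dissections.
2. In both arms, I'll measure gephyrin only opposite VGAT terminals that are plainly GFP-positive. That also balances any viral preference among interneuron types.
3. I'll exclude target cells with GFP in the soma or dendrites, to reduce the risk of postsynaptic toxin.
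4. I'll test release in both arms by depolarization-evoked FM loading. If we extend the claim to scaffold formation, I'll also confirm the block before synapses form.
5. I'll stain parallel coverslips for VGAT and uncleaved VAMP2, outlining terminals with the VAMP2 channel off. I need the VAMP2-negative fraction among GFP-negative terminals in toxin cultures (q), GFP-positive terminals in those cultures (s), and terminals in toxin-free cultures (b). Then f ≈ (q − b)/(s − b). The concern rests on qualitative evidence from a single culture system, so I can't borrow a value.
6. I'll estimate the effect with coverslip as the treated unit and dissection as a block.
7. I'll compare overall activity by calcium imaging. Silencing inhibitory cells could alter the whole network, and separate cultures cannot by themselves prove a synapse-specific effect.

The existing images remain usable if f proves small. Until then, a null from them settles nothing, although it could turn out to be real. A clear difference would still count, since this contamination only dilutes effects.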